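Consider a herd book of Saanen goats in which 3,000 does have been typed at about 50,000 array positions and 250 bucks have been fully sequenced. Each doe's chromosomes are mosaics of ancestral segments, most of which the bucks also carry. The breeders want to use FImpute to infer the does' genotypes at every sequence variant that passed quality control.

Segments are matched through array markers, and m biallelic markers distinguish at most 2^m haplotypes. Duplication, misassembly or extreme polymorphism can inflate the sequence variant count, s, while leaving few usable markers. More must then be inferred from less, so accuracy falls and FImpute may abandon the chromosome.

Hence, before running, compute s/median(s) and m/median(m) for each megabase, using chromosome medians. Flag windows where the first is high and the second low. If a chromosome aborts, delete its worst block from all inputs, reindex and rerun. No cutoff is proven, so test retained windows by masking withheld bucks.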